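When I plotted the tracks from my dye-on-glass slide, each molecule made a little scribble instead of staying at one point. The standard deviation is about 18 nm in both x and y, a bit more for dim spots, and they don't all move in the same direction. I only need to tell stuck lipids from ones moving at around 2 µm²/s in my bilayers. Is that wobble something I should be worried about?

No, that wobble is normal localization error, and 18 nm is a good figure for single dyes. Each frame contains a limited number of photons, so the fitted position lands somewhere slightly different even when the molecule is still. That is why dim spots wobble more. Stage drift or vibration would move the spots together.

Your mobile lipids will be far above this noise. At 2 µm²/s, the root-mean-square step in two dimensions is about 280 nm with 10 ms frames, or 400 nm with 20 ms frames. A stuck molecule with your precision appears to step about 36 nm, whatever the interval. After ten 20 ms frames, a mobile lipid has typically moved more than a micron, while a stuck one is still inside its original scribble.

I would record at 10 to 20 ms per frame, keep tracks of at least ten frames, and call a molecule stuck if it stays within about 100 nm of its mean position. That leaves room for dimmer spots and higher background in the bilayer. Allow a linking distance of about 0.8 to 1.2 µm so that long steps don't break the mobile tracks, and label sparsely enough that neighbors are a few microns apart. Moving spots blur and look dimmer, so check that your detection threshold catches them, or you will overestimate the stuck fraction.

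Run your dye-on-glass movie through the same rule as a ready-made immobile control. If nearly everything comes out as stuck, go ahead with the bilayers.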